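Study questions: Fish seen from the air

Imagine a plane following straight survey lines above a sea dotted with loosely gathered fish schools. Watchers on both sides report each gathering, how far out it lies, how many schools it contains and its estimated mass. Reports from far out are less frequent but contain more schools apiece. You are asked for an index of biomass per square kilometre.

**1. Must small, distant gatherings have gone unseen?**

No. Watchers may split gatherings nearby and lump them farther off. Fitting a detection function would then add fish already counted.

**2. How can you tell?**

Chart summed schools and summed biomass across equal-width distance bins. Regrouping leaves these flat, whereas real losses pull them down.

**3. What should you calculate if both are flat?**

Use the strip transect formula, D = ΣB/(2wL). Here w is how far the flat range extends, ΣB is the biomass within it and L is the total line length searched.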